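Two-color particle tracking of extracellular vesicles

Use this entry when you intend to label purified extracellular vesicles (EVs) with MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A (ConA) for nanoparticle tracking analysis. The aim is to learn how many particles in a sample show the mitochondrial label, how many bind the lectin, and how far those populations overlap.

1. **Prepare the dyes in separate tubes.** Although they label different things, adding them simultaneously leaves MitoLite barely detectable or absent in EVs from JAr culture medium and bovine follicular fluid. The overlap is then missed. Why this happens is unresolved.

2. **Set the concentrations.** Use EVs at about 1 × 10¹⁰ particles/mL in PBS and a 480 nM ConA working solution. Dilute MitoLite in PBS at 1:50 (JAr) or 1:40 (follicular fluid). These amounts suit a ZetaView, so titrate the dyes individually for other optics or sources. Avoid 640 nM ConA, which saturates fluorescence in co-incubated follicular fluid samples.

3. **Lay out controls from one preparation.** Include replicate single stains with the same doses, volumes and exposure times as the dual stain, because these reveal lost positives. They also test whether this procedure transfers to a new source. An EV-free tube with both dyes shows what the reagents contribute.

4. **Incubate 10 µL of EVs with 1 µL of MitoLite alone.** This head start is what protects the result. Keep the tube dark at room temperature. One hour is our working default and is not a proven optimum.

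5. **Add 1 µL of ConA without washing.** Continue to a total of two hours. In this order, both populations are distinct, and each keeps roughly two thirds or more of its single-stain positive fraction.

6. **Dilute to 1 mL in PBS and read scatter and both colors.** Scatter supplies the denominator, since positive fraction equals fluorescent concentration divided by scatter concentration.

7. **Judge each color against its single stain before running a series.** A shortfall beyond replicate variation means that double positives should be treated as underestimates. In that event, first try reducing ConA or extending the MitoLite incubation. Otherwise, proceed with the schedule unchanged.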